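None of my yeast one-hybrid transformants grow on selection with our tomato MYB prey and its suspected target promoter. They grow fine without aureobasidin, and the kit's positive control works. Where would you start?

I'd start with the aureobasidin concentration, since too much can hide a real but modest interaction. Growth without the drug and a working kit control suggest that transformation and reagents are fine, but say little about your own bait and prey. These are the possibilities, in the order I'd check them.

1. Selection may be too harsh. Spot the bait strain carrying either your MYB or empty prey vector on SD lacking leucine with 0, 50, 100, 150, 200 and 400 ng/ml aureobasidin. Use colonies from your drug-free plates, in tenfold dilutions from an OD600 of 0.1, and allow three to five days at 30°C. Work at the lowest dose that suppresses the empty vector.

2. The prey may not be making useful protein. Sequence it to confirm the frame with the activation domain, and blot for the tag (HA in pGADT7). If expression is poor, or colonies are small even without the drug, try the MYB DNA-binding domain alone. This also removes any C-terminal repression motif, such as EAR, which can silence the reporter despite binding.

3. The bait may be unsuitable. Confirm integration by colony PCR and check where the predicted MYB sites lie, because activation in yeast weakens beyond a few hundred bases. Try 100 to 300 bp fragments or three tandem copies of the site, with a mutated version as a control. Each new bait needs its own drug titration.

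4. The MYB may need something that yeast lacks. Anthocyanin-type MYBs, for example, work with a bHLH partner, so coexpress that if yours belongs to this group.

Set up the spots, sequencing and colony PCR together, and you should know within a week whether to rebuild anything. If an expressed prey still fails on short baits, move to a dual-luciferase assay in Nicotiana benthamiana for regulation and a gel shift for direct binding. A negative in yeast doesn't rule out your target.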